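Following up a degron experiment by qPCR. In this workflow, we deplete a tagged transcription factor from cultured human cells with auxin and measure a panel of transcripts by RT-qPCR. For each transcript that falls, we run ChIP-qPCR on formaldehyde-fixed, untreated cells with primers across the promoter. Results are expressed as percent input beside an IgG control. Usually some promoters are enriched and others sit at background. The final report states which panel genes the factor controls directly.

1. Record background signal as "binding not detected." Reading ChIP by qPCR still depends on crosslinking and antibody access, so an occupied promoter can give nothing, however good the primers are.

2. Include several sites established by other methods. Their recovery is your guide to sensitivity, since miss rates are known for few factors. Include closed chromatin if possible, because some mammalian factors are missed mainly there.

3. Look up each negative promoter in a good independent ChIP dataset. A different protocol may reveal the site, but another negative can reflect the same obstacle.

4. Inspect each promoter for the motif on both sides of the start site. Enrichment over a motif supports "likely direct," and absence of both supports "likely indirect." A responsive gene with a proximal motif and no enrichment must remain a candidate direct target. This is the step that keeps real targets from being discarded.

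5. Settle candidates without fixation or antibodies, because a motif alone may be coincidental. Mutate it to test regulation, or, if it contains adjacent pyrimidines, compare UV damage in cells and naked DNA. A genuine footprint should disappear after depletion.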